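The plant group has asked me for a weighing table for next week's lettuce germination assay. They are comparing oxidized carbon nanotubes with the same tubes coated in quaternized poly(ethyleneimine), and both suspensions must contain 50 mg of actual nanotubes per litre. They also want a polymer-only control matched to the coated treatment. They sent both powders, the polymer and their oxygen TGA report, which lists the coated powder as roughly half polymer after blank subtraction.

First I must get the polymer fraction from nitrogen analysis, because both the coated dose and its control depend on it. Under oxygen, tubes carrying a polyamine appear to burn while bare ones are still stable, so the report's "half" may include plenty of nanotube carbon despite the blank.

I will send washed, thoroughly dried coated powder for replicate CHN analysis, along with the uncoated tubes and that very polymer salt. Provided the nitrogen increase is well above the noise, the fraction is f = (N_coated − N_uncoated)/(N_polymer − N_uncoated). Each litre then needs 50/(1 − f) mg of coated powder, and the control needs f times that mass of polymer.

If f were 0.20, I would specify 62.5 mg of powder and 12.5 mg of control polymer. Trusting the report would mean weighing 100 mg, delivering 80 mg of tubes, and perhaps blaming the coating for a dose effect.

The evidence for early burning is limited, so I cannot simply rescale their figure. I will ask whether they kept the supernatant and washes for an independent polymer balance.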